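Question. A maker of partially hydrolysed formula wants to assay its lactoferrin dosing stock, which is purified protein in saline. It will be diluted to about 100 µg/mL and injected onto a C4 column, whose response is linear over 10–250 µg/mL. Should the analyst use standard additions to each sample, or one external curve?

Model answer. Overload is no concern, since the dilution falls within the linear range. External standards can mislead when samples suffer losses that standards escape. In formula, lactoferrin may resist extraction or miss capture on heparin, and so read low. This stock, however, contains no food and undergoes neither step. One external curve is the right choice, and standard additions would only add work.

Spike checks belong with the finished formula, where laboratories' recoveries in pH 8 phosphate differ for unknown reasons. There, low recovery would justify one laboratory's recipe of pH 6.0 phosphate with 2 M urea, 80 mM NaCl, 4 mM EDTA and 0.16% Tween 20. The stock can simply be diluted and injected.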